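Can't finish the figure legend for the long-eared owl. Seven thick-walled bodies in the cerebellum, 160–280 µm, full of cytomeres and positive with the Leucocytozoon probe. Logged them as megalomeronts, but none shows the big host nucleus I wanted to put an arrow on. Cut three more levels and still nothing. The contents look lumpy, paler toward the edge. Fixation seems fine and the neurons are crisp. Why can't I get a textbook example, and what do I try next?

They may not be megalomeronts, and the probe can't tell you the stage. I'd consider these explanations, in order:

- They may be ordinary meronts packed inside blood vessels, with the vessel wall mimicking a capsule. Lumpy contents with a pale edge fit grape-like meronts, the youngest outermost. Look for a flat to cuboidal lining, erythrocytes inside an intact wall, and branches or connections to capillaries.
- They may be Haemoproteus megalomeronts, which lack an enlarged host nucleus. Owls often carry both genera, and a probe can cross-react. Run both genus probes on adjacent sections, with single-infection and no-probe controls. Check that the signal lies in the cytomeres, rather than in nearby gametocytes.
- They may be a Leucocytozoon that doesn't produce or retain a prominent central body, which is worth reporting if you can exclude the alternatives.
- You may have missed the nucleus, since three consecutive sections cover only about 12 to 15 µm. This is unlikely for all seven, but you can settle it by following one or two bodies to their ends, staining every 20 µm and keeping the sections between.

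Check the walls first, then cut adjacent 2 µm sections for H&E, the probes and alpha-smooth muscle actin. Start with clone 1A4 at 1:500 for 30 minutes, after pH 6 citrate retrieval at 97 °C for 20 minutes, adjusting against normal vessels in the section. These criteria are provisional, and capsules can express actin too, so require both a labelled wall and vascular anatomy. If they agree, report intravascular meront clusters, give the diameters as cluster sizes, and note occlusion, gliosis or inflammation.

If the genus is ambiguous, microdissect a body from unstained sections and sequence a cytochrome b fragment, ideally under 200 bp for fixed material. Whole-tissue PCR can reveal a mixed infection, but can't say which parasite made these structures.

With crisp neurons, I wouldn't blame fixation or label any pale patch as a nucleus.

Meanwhile, amend your log, put your arrows on the wall and cytomeres and write: "Large exo-erythrocytic structures (160–280 µm), stage undetermined, in the cerebellum of a long-eared owl, showing a thick wall and numerous cytomeres. The structures labelled with a Leucocytozoon-targeted probe. No enlarged host cell nucleus was seen in the levels examined."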